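Heart muscle that barely responds to a phosphate-adding enzyme might hastily be called insensitive to it. But when its troponin protein has been replaced overnight with a phosphate-free version, resident enzymes have probably done part of the job already. The raised baseline can conceal the response.

Similarly, old frozen plasma may suggest that little apolipoprotein F travels on the cholesterol carrier LDL, when the protein has simply come loose during months of storage. In each case, a change during holding is mistaken for a property of the starting material.

**Worked case**

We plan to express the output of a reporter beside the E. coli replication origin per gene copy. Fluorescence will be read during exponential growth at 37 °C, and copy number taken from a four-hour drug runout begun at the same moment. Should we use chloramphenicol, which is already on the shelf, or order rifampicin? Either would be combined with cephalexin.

One term of this ratio is measured immediately and the other after prolonged incubation. Reactions that persist will alter only the second. The runout corresponds to the overnight soak or the months of storage, and late origin firing to the unnoticed change. Copies made after the fluorescence reading would enlarge the denominator, making the reporter seem weak.

Unwanted phosphate can be removed, and released protein measured separately, but late chromosomes look like all the others and fall into equally clean peaks. The choice of inhibitor therefore matters. Despite arresting translation rapidly, chloramphenicol can leave initiation running longer than rifampicin, adding perhaps a quarter to the count.

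Order rifampicin, and use 300 µg/ml together with 36 µg/ml cephalexin. Because the difference is not consistent across laboratories, compare the drugs on a split culture of the reporter strain. Treat any copy number obtained with chloramphenicol alone as an upper bound.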